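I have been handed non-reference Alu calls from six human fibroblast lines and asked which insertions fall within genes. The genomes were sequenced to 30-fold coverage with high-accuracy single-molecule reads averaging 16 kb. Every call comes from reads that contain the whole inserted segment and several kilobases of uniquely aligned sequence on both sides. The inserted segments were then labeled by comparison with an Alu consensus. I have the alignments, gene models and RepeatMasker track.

Do I need more than routine filtering? Extra masks matter when an insertion is inferred because a mate or part of a read resembles Alu. Reads from 7SL RNA loci can pass that test, since Alu descends from 7SL, so I would then drop candidates within 200 bp of those annotations. Pairs with unusual fragment lengths can also make a reference Alu look new, so calls resting only on pairs would need a margin of about one fragment length around annotated Alus.

These calls, however, come from reads that cross the entire insertion and both unique flanks. The extra DNA is observed directly, and the consensus only names it. An unchanged 7SL locus or reference Alu would align without an inserted segment, and no mate spacing is involved. Those masks would just cost me real insertions.

I will proceed as usual. I will require several spanning reads, merge duplicate calls with a small allowance for breakpoint uncertainty, and intersect the result with the gene models. Any coding hits will get an alignment review and PCR.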